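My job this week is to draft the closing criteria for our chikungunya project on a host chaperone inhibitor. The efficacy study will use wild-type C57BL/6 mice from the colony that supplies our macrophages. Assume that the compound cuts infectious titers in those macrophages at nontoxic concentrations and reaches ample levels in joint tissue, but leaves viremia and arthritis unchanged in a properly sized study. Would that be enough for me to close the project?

I would be wary if the mice lacked an immune pathway. A host-directed drug can inhibit a virus in normal macrophages and still fail in interferon-receptor-deficient animals and their cells, so I would then compare both strains' macrophages before giving up.

Here, though, cells and animals come from one wild-type colony. The compound would be failing, at sufficient exposure, in an immunologically intact host whose macrophages respond to it. A second strain has nothing to settle. I'll write that this outcome closes the project.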